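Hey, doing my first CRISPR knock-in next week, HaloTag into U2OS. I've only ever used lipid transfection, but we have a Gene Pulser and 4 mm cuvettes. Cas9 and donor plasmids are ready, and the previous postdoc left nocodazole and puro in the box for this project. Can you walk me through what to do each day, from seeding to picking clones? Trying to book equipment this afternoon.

Book the Gene Pulser and hood for two hours on day 0, and a sorter around day 10 to 14. Allow four to five weeks overall. I'd skip nocodazole initially, since it adds toxicity and U2OS usually edit adequately without it.

First check which plasmid carries puro resistance, because that determines selection.

1. On day -3, start a puro kill curve at 0.5 to 3 µg/mL. Expect to use 1 to 2 µg/mL.
2. On day -2, seed enough flasks for about ten million cells at 70 to 80% confluence.
3. On day 0, wash and resuspend two million cells per cuvette in 400 µL Opti-MEM. Add 5 µg Cas9/guide plasmid and 10 µg donor, both endotoxin-free. Start with one exponential pulse at 230 V and 950 µF, and try 200 and 260 V too, since these settings need tuning. Include donor-only and no-DNA controls. Transfer promptly into warm, antibiotic-free medium, leaving the foam behind.
4. On day 1, change the medium. Losing up to half the cells is normal.
5. If resistance is on the Cas9 plasmid, select from day 1 for 48 to 72 hours only. If it's in the donor insert, start on day 3 or 4 and continue for about a week, until the no-DNA control is dead.
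6. Around day 10 to 14, label with 100 nM fluorescent Halo ligand for 30 minutes, wash, and check localization. Sort positive single cells into two or three 96-well plates, gating against labeled parental cells. Without a sorter, plate 0.5 cells per well. Freeze the remaining pool.
7. Around day 28 to 35, pick single-colony wells, check both junctions by PCR, then confirm by sequencing and western blot.

Order the ligand and genotyping primers today. If HDR is low, retry with 100 ng/mL nocodazole for 16 hours before pulsing, keeping the floating mitotic cells and washing well. Recheck the voltage if you do, since arrested fibroblasts can die at settings they normally tolerate. U2OS may differ, so test 75%, 85% and 100% of your chosen voltage and keep whichever gives the most live transfected cells. U2OS also take lipid transfection well, so run one well as a backup.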